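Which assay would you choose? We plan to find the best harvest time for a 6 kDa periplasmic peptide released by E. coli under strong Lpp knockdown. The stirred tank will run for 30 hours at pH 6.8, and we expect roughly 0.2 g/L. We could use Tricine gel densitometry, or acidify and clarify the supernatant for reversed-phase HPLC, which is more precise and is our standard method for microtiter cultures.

Gel sensitivity is the obvious concern, but your expected titer puts a microgram in five microlitres, which Coomassie can detect.

What matters more is whether each preparation exposes everything present. A target behind a barrier responds weakly however much of it there is. Antibiotics can similarly seem inactive against biofilm inside implanted catheter pieces, probably because plugs of tissue keep them out, which is why the pieces are split open.

Your cells shed outer membrane vesicles, which probably protect peptide from acid extraction. In such reactor cultures HPLC can miss nearly all of it, despite good spike peaks and sound plate results, so you could overlook the best harvest entirely.

Choose the gel. At each time point, pellet the cells and heat untreated, unfiltered supernatant in SDS sample buffer. Run several dilutions with purified standards and a preinduction sample, measuring only the intact band within the linear range. Move to HPLC only if early, middle and late reactor samples agree within replicate error.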